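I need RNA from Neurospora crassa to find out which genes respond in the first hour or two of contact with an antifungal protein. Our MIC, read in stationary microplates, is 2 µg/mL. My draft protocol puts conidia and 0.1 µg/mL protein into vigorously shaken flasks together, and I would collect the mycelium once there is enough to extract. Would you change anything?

Yes, grow the mycelium first. Added at inoculation, an antifungal protein can abolish growth in shaken flasks at around 1/60 of its plate MIC, and your dose is three times that. Any mycelium you did recover would reflect continuous exposure, which can repress genes that brief contact induces.

Grow untreated cultures to a harvestable mass, try MIC/4 (0.5 µg/mL) for one to two hours, and collect them alongside mock-treated controls. They may look unchanged while responding. This dose rests on thin evidence from another fungus, so confirm a transcriptional response before sequencing everything.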